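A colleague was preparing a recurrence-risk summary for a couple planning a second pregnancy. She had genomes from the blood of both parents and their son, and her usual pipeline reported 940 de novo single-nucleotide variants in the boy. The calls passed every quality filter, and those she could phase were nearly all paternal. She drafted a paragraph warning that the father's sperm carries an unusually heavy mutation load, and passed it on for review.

Counts like this can arise when a clone with a deletion takes over a parent's blood. Variants on the lost haplotype almost disappear from that parent's reads, so a child who inherits them seems to have new mutations. Being real heterozygotes, they pass filters and phase to one parent.

Hold the warning and plot the calls by position. If they crowd into one region, check whether the father has lost heterozygosity there. If he has, mask it and recount. A remainder that fits the parents' ages, typically 60–70, gives no support for the warning.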